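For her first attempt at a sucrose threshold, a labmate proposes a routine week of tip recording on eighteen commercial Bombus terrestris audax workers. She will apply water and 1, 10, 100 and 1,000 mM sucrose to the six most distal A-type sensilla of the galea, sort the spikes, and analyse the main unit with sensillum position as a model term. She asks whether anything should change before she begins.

The concentration series is fine, but she should change which hairs supply the threshold. In these workers, sensilla 4–6 fire more to plain water than sensilla 1–3, and neither of her safeguards reliably deals with that.

Sorting, in practical experience, leaves the water-evoked spikes in the same unit as those of the main sugar neuron. A position term allows each position its own baseline but holds that baseline fixed across solutions. The background is not fixed for every stimulus, since lactose, xylose and mannose above about 10 mM shut it down. Whether it also falls in sucrose is unsettled, and a fall would make her correction misestimate the sugar response.

Using the quieter hairs costs half her positions and leaves less water firing in the counts. She still needs the water contacts, because those hairs are not necessarily silent.

I recommend recording sensilla 1–3 in all eighteen bees, fitting a mixed model with bee as a random effect, and reporting the lowest sucrose concentration that exceeds water at post hoc p<0.05.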